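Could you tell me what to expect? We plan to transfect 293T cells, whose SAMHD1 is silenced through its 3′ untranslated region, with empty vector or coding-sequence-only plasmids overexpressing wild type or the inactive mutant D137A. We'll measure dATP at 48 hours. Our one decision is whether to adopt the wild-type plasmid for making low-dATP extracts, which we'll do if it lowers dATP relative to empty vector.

Most people would ask whether the knockdown will silence your plasmids too, but they lack its target.

What caught my eye was a point mutant labelled inactive and expressed in quantity. A weakened protein can still get plenty done when there is enough of it. The supposedly dead K78I version of the kinase LKB1 restores gene expression in tumour cells, probably through leftover activity. Likewise D137A, a regulatory mutant that looks inactive when purified, can partly deplete cellular dNTPs. Labs differ on this, so anyone using it as a zero should check it against the catalytic mutant D207N.

To mislead you, though, that activity would have to enter your comparison, and your baseline is empty vector. D137A may well land between the other two samples, but it cannot change the gap between them. Expect wild type to lower dATP, run the experiment as planned, and adopt the plasmid if it does.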